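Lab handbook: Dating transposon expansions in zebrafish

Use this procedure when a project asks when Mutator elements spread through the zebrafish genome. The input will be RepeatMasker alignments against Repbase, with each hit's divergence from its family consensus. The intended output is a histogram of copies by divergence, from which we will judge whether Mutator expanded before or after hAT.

The usual histogram pools everything labelled Mutator. However, Repbase's supposedly autonomous zebrafish Mutator entries don't match Mutator transposases, so its peak may contain no confirmed Mutator copies.

1. Search six-frame translations of each consensus against independent, trusted transposases from several superfamilies, because hits merely inherit labels.
2. Include withheld intact and decayed Mutator controls to test sensitivity.
3. Pool only families supported by their catalytic domain or a clear link to a validated family. List unsupported hits as unconfirmed, since they could distort the date.
4. If no Mutator family qualifies, record "none confirmed" and assign no expansion date.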